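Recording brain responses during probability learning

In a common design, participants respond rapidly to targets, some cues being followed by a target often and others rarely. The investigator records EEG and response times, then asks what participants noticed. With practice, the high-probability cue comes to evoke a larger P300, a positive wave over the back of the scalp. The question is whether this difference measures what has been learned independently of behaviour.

Knowing a contingency does not guarantee acting on it. The enhancement seems to accompany trials on which someone prepares and responds quickly, so a simple subtraction can give a knowledgeable but inattentive participant a score near zero.

Two comparisons are needed. For both, measure cue amplitude at 300–600 ms, before target onset, on correctly answered trials. Treat learning phases and awareness groups separately.

First, hold behaviour constant. Pair each participant's high- and low-probability trials by response time, without reuse, at tolerances of 5, 10 and 15 ms. Calculate mean(high − low).

Second, hold the cue constant. Pair high-probability trials from the fastest and slowest thirds, and calculate mean(fast − slow).

Set both beside the unmatched difference, with confidence intervals that account for participants. A vanishing matched effect alongside a speed effect resembling the original indicates proactive cue use, and knowledge then needs its own test. Persistence at all tolerances supports cue sensitivity beyond speed.

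Published evidence is mixed, and small knowledge signals can escape detection, so verify the pattern in each new task.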